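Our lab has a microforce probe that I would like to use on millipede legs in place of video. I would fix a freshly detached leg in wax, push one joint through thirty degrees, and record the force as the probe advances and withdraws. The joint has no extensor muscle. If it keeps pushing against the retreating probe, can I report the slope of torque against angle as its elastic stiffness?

First cut the joint free, halfway along each adjacent segment, and mount it so that wax blocks neither end. A probe feels pressure from trapped fluid just as it feels a spring, and open segments remove that pressure. The distinction matters: whole legs rebound in both a Spirostreptus millipede and the centipede Lithobius forficatus, but only the centipede's joints rebound alone.

Deflect the open piece and pull the probe away quickly. If the joint springs back, measure stiffness on that piece. If it stays bent, report your original curve only as whole-leg restoring torque.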